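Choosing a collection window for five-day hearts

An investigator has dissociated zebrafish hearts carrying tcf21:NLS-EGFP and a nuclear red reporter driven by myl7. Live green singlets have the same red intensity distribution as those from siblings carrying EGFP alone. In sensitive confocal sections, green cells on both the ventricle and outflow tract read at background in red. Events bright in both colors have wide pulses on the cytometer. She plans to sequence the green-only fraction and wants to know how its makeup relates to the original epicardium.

The answer follows from tracking each region's cells through the gate.

First, let the hearts contain V epicardial cells on the ventricle and O on the outflow tract. Assuming that dissociation recovers both equally, the outflow tract's starting proportion is O/(O+V).

Second, consider how a green event acquires a red reading. Autofluorescence and spillover provide a baseline, which the EGFP-only siblings reveal. An attached cardiomyocyte adds a bright signal and usually widens the pulse. Finally, an epicardial cell may itself show the myocardial label.

Third, identify which source would make exclusion selective. The last one does so when it is concentrated in one region. This occurs with myl7:mCherry-CAAX at 96 hours, when some ventricular epicardial cells are dimly red. Rejecting a fraction f of ventricular cells changes the outflow tract proportion to O/[O+(1−f)V]. In that circumstance, double-positive cells should be located by imaging and kept. The observation is narrow and need not apply to another line or age.

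Fourth, evaluate f for this experiment. Adding the red transgene leaves the green singlets' red distribution unchanged, and the intact tissue shows only background in both regions. There is no reporter-positive epicardial subset to reject, so f is effectively zero.

Fifth, substitute that value. The expression becomes O/[O+(1−0)V], which equals O/(O+V). The gate preserves the regional mixture. Even if the threshold trims a small background tail from both regions equally, the common factor cancels.

Sixth, account for the events bright in both colors. Their wide pulses and the absence of matching cells in the images support the usual reading that they are aggregates.

She should therefore proceed as planned. She sets thresholds with nonfluorescent and single-color hearts, selects live singlets, and collects EGFP-positive, red-negative cells. After the normal check for epicardial marker enrichment and sarcomeric depletion, she can sequence them as tcf21-positive epicardium.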